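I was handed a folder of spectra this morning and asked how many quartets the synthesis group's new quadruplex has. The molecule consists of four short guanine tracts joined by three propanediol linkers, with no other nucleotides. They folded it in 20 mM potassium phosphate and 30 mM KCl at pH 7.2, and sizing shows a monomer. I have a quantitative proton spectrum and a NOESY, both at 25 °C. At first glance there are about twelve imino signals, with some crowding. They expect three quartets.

Can I trust a count made at pH 7.2? The case that would worry me is a fold with loop cytosines paired on top of an outer quartet. As such a pair gains and loses a proton, it can broaden the four neighboring iminos into the baseline, so four layers pass for three. That would call for titrating the folded sample to below pH 6, since chilling it might not help.

Here, though, the loops are propanediol linkers. They carry no bases, and there are no flanking residues to make a cap. With no cytosine anywhere, there is no C•C pair to exchange. The neutral data are suitable, and I will count in the ordinary way.

First, I will inspect the resolved aromatic signals to see whether there is one conformer or several. If a minor form is present, I need to keep its intensity out of the major form's total.

Second, I will phase the spectrum, correct the baseline and integrate the major form's Hoogsteen iminos, which should lie at roughly 10.5 to 12 ppm. That total is A. Given the crowding, counting peak tops could miss a proton or two.

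Third, I will average the areas of several isolated single-proton iminos from the same form to get a. The quartet count is A/(4a), so a total near twelve times a means three quartets.

Fourth, I will follow the H1–H8 contacts in the NOESY and check that each set of four guanines closes into a cycle. If overlap leaves an assignment ambiguous, I will ask for a nitrogen-15 label at that position.

If the areas and the cycles both give three, I will report three quartets under these buffer conditions. I see no reason to spend their sample on a pH series.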